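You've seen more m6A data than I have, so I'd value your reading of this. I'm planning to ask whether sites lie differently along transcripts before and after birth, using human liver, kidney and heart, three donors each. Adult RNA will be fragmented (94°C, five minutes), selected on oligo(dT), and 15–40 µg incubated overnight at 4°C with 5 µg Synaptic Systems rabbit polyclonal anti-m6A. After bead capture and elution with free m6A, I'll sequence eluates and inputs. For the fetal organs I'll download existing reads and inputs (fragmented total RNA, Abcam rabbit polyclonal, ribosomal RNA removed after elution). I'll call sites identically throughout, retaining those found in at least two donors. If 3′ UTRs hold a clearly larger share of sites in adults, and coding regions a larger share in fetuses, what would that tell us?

The tempting reading is that methylation shifts towards 3′ UTRs after birth. But every adult sample has one protocol and every fetal sample another, so I need to ask whether those differences could move sites in that direction.

The antibodies could disagree about weaker peaks, though I couldn't predict which region that would favour. The order of your adult preparation has a much clearer consequence. You fragment first and select on oligo(dT) afterwards, so you keep only the pieces still attached to a poly(A) tail, plus some internally A-rich ones. Five minutes at 94°C in a typical fragmentation buffer leaves pieces of roughly 100–200 nucleotides, whereas human 3′ UTRs often run to a kilobase or more. Most coding sequence will therefore be washed away before it meets the antibody. The fetal libraries, made from total RNA with ribosomal depletion, keep fragments from the whole transcript.

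Would the inputs rescue this? They correct for abundance where there are reads, but you can't call a site in sequence you've discarded. Identical peak calling won't help, and the two-donor rule will pass the bias through because all the adults share it. So I'd expect a large adult excess of 3′ UTR sites, and a fetal excess of coding sites, even with identical methylation. Plotting input coverage along genes would show the adult reads piled at the 3′ end.

Since you haven't started, I'd match the fetal protocol, with fragmented total RNA, the Abcam antibody and ribosomal depletion after elution, and compare only windows well covered in both sets of inputs. Better still, process some fetal RNA alongside the adult samples, because age would otherwise remain tied to laboratory. Selecting intact RNA before fragmenting would remove the worst bias but leave the other differences.

As planned, the result would tell you nothing reliable about development, because the adult preparation would produce it by itself.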